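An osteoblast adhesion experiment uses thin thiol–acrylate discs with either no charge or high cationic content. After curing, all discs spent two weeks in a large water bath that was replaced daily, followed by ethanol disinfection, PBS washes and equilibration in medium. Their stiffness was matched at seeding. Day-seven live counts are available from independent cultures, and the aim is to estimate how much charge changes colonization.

Observed density equals what the network supports multiplied by any suppression left from preparation. In briefly rinsed gels, that suppression, probably caused by residues, can affect neutral formulations most and inflate the benefit of charge.

These finished discs, however, underwent two weeks of water exchange, which already provides extensive extraction. The suppression factor can reasonably be taken as one, leaving the ordinary comparison. Divide counts by imaged area, average within each culture, and report the cationic-to-neutral density ratio with a confidence interval across biological replicates. No additional purification group is needed.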